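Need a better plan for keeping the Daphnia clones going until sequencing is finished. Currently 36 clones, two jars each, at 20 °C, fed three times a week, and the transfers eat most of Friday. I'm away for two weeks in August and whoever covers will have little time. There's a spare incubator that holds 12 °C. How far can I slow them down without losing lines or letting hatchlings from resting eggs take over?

Use the 12 °C incubator. Most Daphnia magna and pulex clones do well there, with transfers every three to four weeks and feeding once or twice a week. Start now with one jar per clone, keeping the other at 20 °C until the cold jar has produced young, so you can spot any clones that struggle.

Set up five or six juvenile females in about 200 to 250 ml, loosely covered. Give them 16 hours of light, adding an LED on a timer if necessary, because short days, crowding and hunger encourage resting eggs. Begin with about half your usual weekly ration and cut back if the water stays green.

Resting eggs generally need a dormant spell before hatching, so clean transfers are your best protection. Move only live animals into clean jars, leaving all ephippia and sediment behind. If a jar crashes and later repopulates, discard it and use the backup. When in doubt, restart from a brood released by an isolated female of known origin.

For August, transfer a few days before leaving and leave measured tubes of algae in the fridge. Your cover then only needs to feed weekly and check for swimmers. Preserve a few adults per clone in ethanol or at minus 80 °C first, as a reference for checking identity.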